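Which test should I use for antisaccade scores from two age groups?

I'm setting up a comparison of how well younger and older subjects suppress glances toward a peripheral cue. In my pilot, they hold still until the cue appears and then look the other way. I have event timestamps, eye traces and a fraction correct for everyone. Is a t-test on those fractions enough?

A t-test may detect a difference, but it can't tell you what differs. Your fraction depends on how strongly the cue grabs gaze, how often subjects drop the rule, and when they choose to move.

The biggest fix is to stop making them await the cue. Have them fixate for about a second, then treat the spot's disappearance as "go", even if nothing else has appeared. Present a 100 ms cue after a random delay. People need delays of 0–350 ms and a 450 ms limit counted from "go". With macaques, mix delays of 100 ms, sometimes 200 ms, among zero-gap and overlap trials.

Next, work out saccade onset minus cue onset for each trial. You want values throughout 0–300 ms and plenty at 70–170 ms, because in these designs capture is greatest around 100 ms. Don't trim the quick guesses, since they anchor chance. Budget several thousand trials per subject once practice gains have settled.

Call a first saccade correct if it heads within 45° of the goal, and wrong if within 45° of the cue. Tally the rest separately. Combine the delays and graph each subject's correct / (correct + wrong) against your new time variable, using a sliding 20–40 ms window. Fit whichever is higher of two sigmoids, one descending from 0.5 and one ascending.

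Now compare three numbers. The main one is when the ascending limb hits 75%. For capture, average max(0, 0.5 − accuracy) over the same early window in everyone. For lapses, use the error rate after each group's curve flattens, lengthening the deadline if necessary. Don't assume slowish errors are lapses, as humans in relaxed tasks often make reflex-like ones at 160–250 ms.

This doesn't replicate identically everywhere, so check that you get a chance-level start and a well-populated dip. Bootstrap trials for intervals, try other angle limits, and see whether subjects agree. With too few fast trials, you can estimate only the plateau.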